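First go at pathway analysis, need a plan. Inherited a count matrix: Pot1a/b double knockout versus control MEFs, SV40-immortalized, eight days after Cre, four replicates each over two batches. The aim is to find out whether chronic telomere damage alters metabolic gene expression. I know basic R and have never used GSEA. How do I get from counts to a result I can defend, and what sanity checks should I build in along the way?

I'd use DESeq2 followed by fgsea on the ranked genes. The hard part will be separating metabolism from cell cycle changes, because Pot1a/b loss in SV40 MEFs causes prolonged G2, endoreduplication and polyploidy.

1. Confirm that you have raw counts and both genotypes in each batch, since complete confounding can't be corrected. Find out whether controls received Cre and whether replicates are independent lines or dishes of one line.
2. Keep genes with at least 10 counts in four samples. Run PCA on vst values, looking for batch effects, outliers and swaps.
3. Verify the knockout. Deleting an exon can leave gene counts nearly normal, so look for exon coverage or genotyping records.
4. Fit the design ~ batch + genotype with control as the reference, and rank all tested genes by the Wald statistic.
5. Get mouse Hallmark and Reactome sets from msigdbr, match the gene identifiers, and run fgsea with set sizes of 15 to 500. Name your primary sets beforehand, such as oxidative phosphorylation, glycolysis and fatty acid metabolism. Report normalized enrichment scores and FDR for everything tested.
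6. Check the biology with care. Expect the Hallmark p53 set to rise, with Cdkn1a, Mdm2 and Gdf15, because large T only restrains p53 and sustained telomere damage can still activate it. The size is uncertain in your line, but if these are flat, recheck deletion and overgrowth by undeleted cells before blaming large T. If they're up, a negative metabolic result can't simply be put down to inactive p53. Look at G2/M, E2F and interferon sets for competing explanations.
7. Inspect the leading-edge genes behind each hit. If Rrm2, Tk1 and Tyms drive a metabolic set, it probably reflects replication, so rerun without cell cycle genes.
8. Confirm that the direction holds in each batch and after dropping each sample. Cross-check with camera in limma, which allows for correlation between genes and is more conservative.

I'd trust a pathway with FDR below 0.05 that survives those checks, while describing it as a relative expression change in SV40-immortalized cells. Attributing it to telomere damage itself needs a Cre-only control and ideally an earlier time point, before polyploidy builds up.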